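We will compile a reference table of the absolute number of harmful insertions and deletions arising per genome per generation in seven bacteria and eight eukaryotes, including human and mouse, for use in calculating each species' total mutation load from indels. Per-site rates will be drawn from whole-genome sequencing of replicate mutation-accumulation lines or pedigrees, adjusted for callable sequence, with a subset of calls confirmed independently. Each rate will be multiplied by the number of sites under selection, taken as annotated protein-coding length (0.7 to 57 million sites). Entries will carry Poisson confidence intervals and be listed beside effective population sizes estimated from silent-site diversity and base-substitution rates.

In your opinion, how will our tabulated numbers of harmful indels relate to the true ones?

I'll follow a harmful indel from its origin to the table. First it must survive to be sequenced and then be called. Lethal events are lost, and short reads miss some larger indels and those in repeats. Confirming calls removes false positives but cannot recover these. That pushes the rate down, probably modestly for short indels in callable sequence.

Next the rate is multiplied by coding length, which treats every coding indel as harmful. Most cause frameshifts, so that seems tolerable, although some hit dispensable genes, and a genome-wide rate can overstate the coding rate because indels concentrate in noncoding repeats. Both effects push the entry up.

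But the same multiplication discards every harmful indel in promoters, enhancers, untranslated regions, intronic splicing signals and noncoding RNA genes. How much is left behind? In bacteria, where roughly 85–90% of the genome is coding, very little. In human and mouse, coding sequence is only 1–2%, whereas roughly 5–10% is under selective constraint. The real target is thus several times the one being used. Noncoding indels are often milder, but that doesn't rescue the calculation: at mutation-selection balance, load depends mainly on the number of harmful mutations arising, largely regardless of their severity, provided selection outweighs drift. I doubt the upward biases would cancel an omission this large, and Poisson intervals capture none of it.

I therefore expect your numbers to be near the truth for bacteria, somewhat low for compact eukaryotic genomes, and too low by roughly severalfold for human and mouse. Since the shortfall is greatest in species with small effective population sizes, it will also distort that comparison. I would label the entries as coding indels per generation, and estimate total load separately using constrained coding plus noncoding length, with region-specific rates where possible and a range for the constrained fraction.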